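A hasty reader, seeing two brain-imaging pipelines separated by narrow intervals, would declare a winner. But if a denoising step starts randomly, rerunning it on identical scans can reverse the result. Intervals made by resampling participants all inherit one start. In general, resampling reveals nothing about a decision made before it began.

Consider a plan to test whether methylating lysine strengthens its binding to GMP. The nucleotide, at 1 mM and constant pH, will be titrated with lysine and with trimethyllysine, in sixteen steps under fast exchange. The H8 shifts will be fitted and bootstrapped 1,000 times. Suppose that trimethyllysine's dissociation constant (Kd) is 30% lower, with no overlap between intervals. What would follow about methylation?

Here too a decision precedes the resampling, and its consequences escape the intervals. Selecting H8 is like fixing the random start, the titration points are the participants, and the two ligands are the rival pipelines. Another proton can give a Kd different enough to favour lysine, so an effect credited to methylation might belong to the probe.

The resemblance stops short of mechanism. Why protons disagree is unknown, and whereas random reruns can be averaged, protons differ in reliability. Small or nearly linear shifts often yield extreme constants, and a straight line cannot determine Kd at all.

Begin by fitting all resolved, nonexchanging protons individually, and plot each log Kd against its largest shift change. If the large, saturating shifts agree, compare the ligands by shared-Kd fits, with the per-proton spread shown. If they conflict, give an apparent Kd for each. Attribute tighter binding to methylation only if the order holds with each proton excluded in turn. Since pooling has not been validated for amino acids with nucleotides, seek confirmation by an independent technique.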